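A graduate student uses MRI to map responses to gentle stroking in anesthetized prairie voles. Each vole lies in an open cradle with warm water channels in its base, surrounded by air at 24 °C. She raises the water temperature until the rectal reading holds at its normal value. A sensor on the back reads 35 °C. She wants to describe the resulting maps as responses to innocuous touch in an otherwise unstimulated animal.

Readings like these arise when an animal sheds heat from its exposed surface and regains it through its underside. Neither sensor sits where the heat enters.

**1. Do her readings show that all the skin is at a harmless temperature?**

They do not. Contact temperature exceeds core by roughly (heat lost − heat produced) ÷ (contact area × conductance per unit area), so cool air and a small contact require a hot floor. A mouse with similar readings can be lying on 44–47 °C, enough to excite nociceptors. The value for voles needs its own measurement.

**2. What should she measure?**

She should place thin optical probes, calibrated inside the scanner, between skin and cradle once core temperature is steady. The site above the channels matters most. Mid-trunk and chest readings should be reported beside it, because a mean would conceal the peak.

**3. What should she change if that site exceeds about 39 °C?**

She should warm an enclosure to about core temperature, ideally support the vole on a grid, and recheck belly, back and core. Merely cooling the water would chill the animal.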